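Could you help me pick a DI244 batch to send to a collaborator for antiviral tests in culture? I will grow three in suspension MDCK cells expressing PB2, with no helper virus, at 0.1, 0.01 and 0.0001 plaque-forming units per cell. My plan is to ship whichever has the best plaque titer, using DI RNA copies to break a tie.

Expect the 0.01 batch to be best, and confirm it by interference. Growth at 0.0001 preserves titer but weakens suppression more than tenfold. RNA cannot break your tie either, since 0.1 gives similar DI RNA to 0.01 but suppresses less.

Put 125 μL of each batch on a million non-complementing cells, and run a medium-only control. Add standard virus at just 0.01 per cell, as 10 per cell would make the batches look alike. Plaque the 24-hour fluids on non-complementing cells, and ship the batch that allows the least virus.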